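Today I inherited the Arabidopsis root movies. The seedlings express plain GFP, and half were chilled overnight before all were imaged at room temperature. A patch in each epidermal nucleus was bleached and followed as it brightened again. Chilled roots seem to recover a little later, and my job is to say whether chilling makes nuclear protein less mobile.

A lower fitted diffusion coefficient could reflect just a few percent of slow, deeply bleached molecules, with the rest moving normally. Evidence for that pool varies between labs, so I need to test these roots. I will simulate diffusion within each nuclear boundary using our actual bleach length and imaging delay, fitting one component per treatment first. Then I will average the residuals and inspect the first frames. A slow pool goes in only if it cures a recurring mismatch, in which case I will compare fast coefficients and slow fractions separately.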